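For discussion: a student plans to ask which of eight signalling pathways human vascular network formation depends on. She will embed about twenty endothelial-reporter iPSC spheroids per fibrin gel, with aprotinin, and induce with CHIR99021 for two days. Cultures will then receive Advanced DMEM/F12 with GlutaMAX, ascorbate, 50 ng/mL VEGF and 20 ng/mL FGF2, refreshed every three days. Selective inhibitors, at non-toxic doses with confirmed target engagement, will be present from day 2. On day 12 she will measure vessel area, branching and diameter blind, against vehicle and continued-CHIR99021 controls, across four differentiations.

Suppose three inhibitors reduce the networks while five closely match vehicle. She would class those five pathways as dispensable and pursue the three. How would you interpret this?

The usual worry with an inactive inhibitor is that it never reached or blocked its target, but confirmed engagement largely answers that. Non-toxic dosing likewise makes simple cell killing an unlikely explanation for the three hits. Aprotinin could understate a need for plasmin-driven remodelling, but that matters mainly if one of her pathways acts through it.

Timing affects what the hits mean. At day 2 the cells are roughly at the mesoderm stage, so a smaller network could reflect fewer endothelial cells being specified or poorer assembly afterwards. Both fall within her broad question, and she can separate them during follow-up.

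The harder problem is the medium. Recipes like this are designed to produce vessels reliably, which they do by supplying generous amounts of the signals that tissue normally has to make for itself. In an embryo, several pathways support vessels indirectly. Hedgehog, for example, can induce VEGF in neighbouring mesenchyme. Her spheroids may well contain such supporting cells, but with 50 ng/mL VEGF and 20 ng/mL FGF2 added, their contribution could be redundant. An inhibitor could fully block its target, abolish local growth factor production and still leave a normal network. Neither the vehicle nor the continued-CHIR99021 control would reveal this, because both receive the same supplements.

I would pursue the three, but describe the five only as not required for these network measurements under added VEGF and FGF2. Before discarding them, I would make one addition: titrate the two factors down to the lowest levels that still give measurable networks, and retest the five there alongside the full medium. A defect that appears only with low supplementation would suggest that the original medium bypassed the pathway. I am confident that the broader label of dispensable is premature, although whether any of the five is actually masked depends on which pathways she chose.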